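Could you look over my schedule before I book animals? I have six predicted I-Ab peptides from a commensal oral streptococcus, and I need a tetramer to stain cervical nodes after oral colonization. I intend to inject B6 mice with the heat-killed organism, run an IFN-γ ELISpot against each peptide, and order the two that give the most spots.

Swap what you inject and what you plate. Your schedule could discard a working epitope, probably because whole bacteria divide the response among many targets.

Give each group one peptide subcutaneously (100 µg with 25 µg LPS in incomplete Freund's adjuvant). On day 12, restimulate their CD4 cells separately with killed streptococci, peptide and medium. The expanded cells now report whether bacteria yield that epitope. Choose candidates for which both responses, minus medium, beat adjuvant-only mice.

Experience with this design is limited, so let staining in colonized versus sham mice settle it.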